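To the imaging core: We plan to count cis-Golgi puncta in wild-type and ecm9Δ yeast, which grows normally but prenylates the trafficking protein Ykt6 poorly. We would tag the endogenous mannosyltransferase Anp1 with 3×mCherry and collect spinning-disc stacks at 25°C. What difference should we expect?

Your label would sit on a working part of a system that is already impaired. Attachments can change what their carriers do. A capture tag built into an RNA-binding probe, for instance, can hide the true target, probably by sticking to other RNAs.

Here the tag probably weakens Anp1 more than the mutant can bear, so expect trouble getting the strain at all. Separately, ecm9Δ is known to deplete Golgi enzymes, so a viable strain could appear to have lost cisternae that are still there.

Despite the normal growth, avoid both Anp1 and its partner Mnn9. Choose a marker outside the affected pathway, starting with Yol107w-3×EGFP, which both backgrounds tolerate. Confirm that it overlaps Anp1 in wild-type cells, then measure total and punctate fluorescence in both strains before counting.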